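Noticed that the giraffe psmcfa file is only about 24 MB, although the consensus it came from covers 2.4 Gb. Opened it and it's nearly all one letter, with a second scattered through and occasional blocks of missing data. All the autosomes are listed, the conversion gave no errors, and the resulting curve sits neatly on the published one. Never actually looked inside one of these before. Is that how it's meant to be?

Yes, that is exactly how it should look. Each character in a psmcfa file represents a 100 bp window by default, so 2.4 Gb of consensus becomes about 24 million characters, or 24 MB.

The letters are codes for those windows. T means no heterozygous site was found, K means there was at least one, and N means too few bases were confidently called. Most windows in a giraffe contain no heterozygous site, so you see mostly T with scattered K. The blocks of N are typically assembly gaps, repeats and regions that failed your filters.

That is all PSMC needs. It reads the changing density of K along each chromosome: dense stretches mean the two copies share an old common ancestor, and sparse stretches mean a recent one.

With all the autosomes present and a curve matching the published one, you can carry on with the file as it is.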